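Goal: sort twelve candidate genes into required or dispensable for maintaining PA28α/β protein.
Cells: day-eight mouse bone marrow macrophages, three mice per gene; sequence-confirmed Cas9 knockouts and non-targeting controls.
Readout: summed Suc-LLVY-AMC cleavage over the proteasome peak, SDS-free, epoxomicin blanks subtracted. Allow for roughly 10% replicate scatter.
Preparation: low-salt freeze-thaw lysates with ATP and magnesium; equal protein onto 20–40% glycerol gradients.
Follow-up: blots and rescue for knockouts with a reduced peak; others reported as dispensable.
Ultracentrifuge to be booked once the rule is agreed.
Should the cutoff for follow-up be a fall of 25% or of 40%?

With 10% scatter and three mice per group, the standard error of a difference is about 8%. A 25% fall is roughly three standard errors and a 40% fall five, so either is measurable. But would a macrophage that had lost all its PA28α/β show either fall?

At lysis, ATP and magnesium preserve the 26S proteasome, whose 19S cap opens the core and supports brisk Suc-LLVY-AMC cleavage without PA28. Low salt favours PA28 binding, and omitting SDS avoids artificially opening latent cores, so those choices are sound. Even so, only some cores enter the gradient carrying PA28, and any unbound PA28 is invisible to the assay.

Next come many hours of centrifugation. A PA28 ring that lets go of its core sediments much more slowly and is left behind, with little opportunity to rebind. The control may thus lose part of the very activity that was meant to distinguish it from a knockout. Summing over the peak then pools what remains with all the 19S-driven activity. Epoxomicin blanks remove other proteases, but cannot tell which activator opened a proteasome.

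Suppose PA28 accounts for 15% of the recovered signal. Its complete loss would miss both cutoffs, though results differ between labs on how much losing PA28 changes cleavage. Even at a 40% share, halving it would lower the peak by only about 20%. The actual share is unknown, and freed cores might acquire other activators, shrinking the difference further. Sequence confirmation establishes the edits without establishing this sensitivity. Follow-up would catch a reduced peak caused by defective core assembly, but a gene wrongly called dispensable would never be examined again.

Is the gradient worth calibrating? The question concerns the amount of two proteins, and blots are already planned. Thirty-six knockout lysates plus controls fit on a handful of gels, which is less work than fractionating them.

Adopt neither cutoff and leave the ultracentrifuge unbooked. Run quantitative PA28α and PA28β blots on whole-cell lysates from all twelve knockouts and their controls, take reproducible reductions to rescue, and reserve "dispensable" for genes whose loss leaves both proteins at control levels.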